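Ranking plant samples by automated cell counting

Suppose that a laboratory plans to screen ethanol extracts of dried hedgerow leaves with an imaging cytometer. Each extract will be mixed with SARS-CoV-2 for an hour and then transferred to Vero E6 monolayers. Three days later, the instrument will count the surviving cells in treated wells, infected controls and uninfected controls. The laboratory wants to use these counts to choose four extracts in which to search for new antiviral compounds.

The highest counts may lead to a familiar molecule. Such extracts often carry pheophorbide A, formed when chlorophyll breaks down, and a few parts per thousand can supply all of their protection. Counting cells cannot reveal which constituent saved them.

Laboratories disagree about this pigment's effect, so first titrate the pure compound on the cytometer, lighting it exactly as you do the extracts. Include a plate kept strictly dark, and standardize illumination if that plate shows less protection. If ordinary handling gives no activity at the levels your extracts contain, the counts can decide.

Otherwise, construct a standard dose-response curve from three independent runs, expressing protection as (treated count − infected count) / (uninfected count − infected count). Determine each extract's pigment content by HPLC at 650 nm. Dose multiplied by mass fraction gives the pigment concentration in the well, and the curve converts that to expected protection. Compare at non-toxic doses, diluting wherever the expectation approaches 100%.

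Choose your four from extracts that exceed 80% protection and significantly outperform expectation, both initially and on repetition.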